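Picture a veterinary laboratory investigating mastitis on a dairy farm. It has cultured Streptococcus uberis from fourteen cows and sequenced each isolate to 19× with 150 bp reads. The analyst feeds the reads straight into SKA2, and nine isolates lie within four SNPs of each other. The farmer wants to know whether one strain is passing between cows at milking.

That tight cluster may be the software's doing. By default, SKA2 keeps only k-mers seen at least five times. At this depth many genuine ones miss that mark, and you can lose most of the SNPs in an alignment. So run `ska cov` at your chosen k, including the shallowest isolates, and find the valley separating errors from real k-mers. It will usually sit near 3. Pass that to `ska build` as `--min-count`, starting again from the reads. You should now capture roughly nine SNPs in ten. Recalculate the distances before advising the farmer.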